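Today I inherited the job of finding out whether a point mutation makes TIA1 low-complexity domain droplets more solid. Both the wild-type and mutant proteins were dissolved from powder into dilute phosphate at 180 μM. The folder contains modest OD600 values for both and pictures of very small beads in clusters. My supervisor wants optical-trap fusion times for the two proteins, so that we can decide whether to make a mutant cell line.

Before comparing fusion times, I need a wild type that fuses. Those clustered beads worry me. An aggregation-prone domain dissolved at high concentration can stop growing almost immediately, and two stalled samples could hide a real effect of the mutation. The modest OD tempts me to add protein, but tiny droplets can scatter weakly well above saturation.

I'll first add an equal volume of the same buffer and watch for a few minutes. If the beads enlarge or the tube clouds up, I have probably been handed too much protein.

Next I'll find the lowest droplet-forming concentration for each variant and double upward, keeping age and final pH identical, since the powder may bring acid along. I want a shared concentration where wild-type droplets are a few microns across and usually merge. That range may be narrow, and I can't borrow it from another protein or even assume TIA1 has one.

Only then will I time fusions of similarly sized pairs, within the thioflavin T lag phase. If the mutant merely sticks, I'll check its whole series before calling it more solid.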